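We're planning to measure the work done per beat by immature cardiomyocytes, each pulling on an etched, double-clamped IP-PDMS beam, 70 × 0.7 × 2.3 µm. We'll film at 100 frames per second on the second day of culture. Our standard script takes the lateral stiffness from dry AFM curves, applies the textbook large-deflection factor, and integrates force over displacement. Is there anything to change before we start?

Your script makes two assumptions about a thin span with fixed ends: that it is the same spring in and out of liquid, and that it starts free of tension, as the textbook factor requires. Such spans can come out of fabrication already tight. They are then stiffer than theory says, stiffen proportionally less as they bend, and soften if their surroundings loosen them.

This is probably what happens in your beams, though it hasn't been tested. Immersion by itself does reduce their stiffness around sixfold, so the work would be inflated accordingly, and the factor is likely to inflate it again. The cells would seem much more mature than they are.

Change both inputs. Record the midspan AFM curves in liquid, using a tipless cantilever within threefold of 0.002 N/m, and go as far as the largest beat deflection. Confirm them in warm medium on day two, when they should be nearly unchanged. Then delete the large-deflection factor. Models of untensioned beams miss the wet stiffness by three to eight times on the low side, and are no basis for rescaling it. If the measured wet curve bends, it already contains the real stiffening, so integrate directly under that curve.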